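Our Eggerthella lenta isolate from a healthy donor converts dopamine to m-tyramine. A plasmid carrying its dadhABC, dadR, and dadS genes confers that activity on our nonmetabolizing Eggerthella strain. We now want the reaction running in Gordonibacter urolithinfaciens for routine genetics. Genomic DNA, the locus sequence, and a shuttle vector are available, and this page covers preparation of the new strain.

1. Return to genomic DNA and amplify all of dadhA–I with dadR and dadS, covering the entire co-induced cluster. The existing plasmid will be inactive in Gordonibacter. It presumably works in Eggerthella because that recipient provides the missing partners.

2. Sequence the assembly, paying particular attention to dadhD–H. The helicase-domain and hypothetical genes are just as necessary as the chaperone and two membrane ferredoxins, however unrelated they sound.

3. Do not save cloning effort by reusing catechin accessory genes, because they do not support this enzyme.

4. Grow transformants and vector-only controls with dopamine, then assay m-tyramine by LC–MS/MS. A blot cannot qualify the strain, since most accessory defects leave the protein present.

5. If both product and protein are missing, inspect dadR and dadhD first, because enzyme production depends on them.

6. Freeze an active stock before attempting single deletions. The predicted anchor dadhC, dadhI, and dadS are individually unnecessary in this host, but their joint removal is unproven and needs its own assay.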